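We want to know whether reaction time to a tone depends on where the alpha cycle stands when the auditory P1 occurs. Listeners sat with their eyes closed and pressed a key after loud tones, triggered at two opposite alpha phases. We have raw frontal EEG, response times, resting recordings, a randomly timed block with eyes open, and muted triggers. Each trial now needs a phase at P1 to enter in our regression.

The right predictor follows from how the signal is built. Write the alpha-band recording as a sum of vectors:

z(t) = A exp(i(2πft + φ)) + E(t).

The first term is ongoing alpha, whose sign differs between conditions. E is the filtered evoked response, which they roughly share. While A exceeds |E|, the conditions stay well separated. Once E dominates, both point the same way.

A zero-phase filter blends roughly 200 ms of past and future, so E at P1 includes large waves that come later. This is probably why conditions opposite at onset can look only tens of degrees apart 60 ms afterward, even with perfect targeting. Your regression would then use a predictor partly made from the response to the tone.

The estimate must therefore exclude the future:

1. Find each listener's alpha frequency f in the eyes-closed spectrum after removing the 1/f trend. Find P1 latency L, in seconds, from the randomly timed block.
2. Confirm that onset targets equal (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°.
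3. Fourier transform a raw window ending at L. Zero the negative frequencies and double the positive ones.
4. Multiply by the complex response of a causal band-pass spanning 0.75f to 1.25f, invert, and take the last sample's angle. This is the endpoint-corrected Hilbert transform.
5. Repeat at onset to judge targeting. Average exp(i × (measured − target)), in radians. The angle is bias and the length is consistency.
6. Regress reaction time on the sine and cosine of the causal P1 phase.

Leakage has not been cleanly separated from real resetting. To test it, add the average random-phase response to muted trials and run both estimators. Zero-phase convergence there requires no reset. Because causal filters lag, interpret your predictor as where prestimulus alpha was heading.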